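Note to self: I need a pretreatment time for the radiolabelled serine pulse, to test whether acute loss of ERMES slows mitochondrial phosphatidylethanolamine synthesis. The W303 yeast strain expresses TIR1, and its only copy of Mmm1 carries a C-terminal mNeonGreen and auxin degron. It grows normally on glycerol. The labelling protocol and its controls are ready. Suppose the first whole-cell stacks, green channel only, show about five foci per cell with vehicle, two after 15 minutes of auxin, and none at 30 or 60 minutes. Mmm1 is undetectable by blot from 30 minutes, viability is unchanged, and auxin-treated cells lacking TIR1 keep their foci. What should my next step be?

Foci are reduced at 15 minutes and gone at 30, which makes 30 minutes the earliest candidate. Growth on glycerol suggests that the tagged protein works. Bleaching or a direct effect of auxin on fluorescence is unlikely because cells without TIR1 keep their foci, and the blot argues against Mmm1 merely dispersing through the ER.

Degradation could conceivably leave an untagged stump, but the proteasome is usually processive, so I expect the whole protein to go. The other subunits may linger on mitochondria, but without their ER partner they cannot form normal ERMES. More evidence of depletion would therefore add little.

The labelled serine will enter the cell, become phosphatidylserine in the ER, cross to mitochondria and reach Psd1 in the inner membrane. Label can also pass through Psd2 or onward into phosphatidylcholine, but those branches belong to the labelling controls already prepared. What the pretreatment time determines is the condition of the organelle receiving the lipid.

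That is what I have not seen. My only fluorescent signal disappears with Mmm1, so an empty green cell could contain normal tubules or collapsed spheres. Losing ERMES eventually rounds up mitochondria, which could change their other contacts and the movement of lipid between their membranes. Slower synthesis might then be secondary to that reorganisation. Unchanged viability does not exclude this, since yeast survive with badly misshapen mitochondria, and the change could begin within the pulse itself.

But could a picture of the mitochondria give me a much better starting time? If they were tubular at 30 minutes, I would start then. If they had begun to round, I could not retreat to 15 minutes, because about two foci per cell remain and might carry enough lipid to mask the effect. Going later would only allow more reorganisation. Closer sampling might save a few minutes, which would hardly alter the experiment.

The protection available against secondary changes is to label as soon as depletion is complete, and I already have a time at which two different readouts agree on that. Shape could bear on how I eventually explain a slowing, but I do not need it to find out whether acute loss of ERMES slows synthesis at all.

My next step is to pretreat with auxin for 30 minutes and carry out the serine pulse with its prepared controls, leaving auxin present throughout. I am confident in this timing, because the only copy of a required subunit is undetectable and the cells remain viable. Whether phosphatidylethanolamine synthesis falls, and by how much, is what the pulse will tell me.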